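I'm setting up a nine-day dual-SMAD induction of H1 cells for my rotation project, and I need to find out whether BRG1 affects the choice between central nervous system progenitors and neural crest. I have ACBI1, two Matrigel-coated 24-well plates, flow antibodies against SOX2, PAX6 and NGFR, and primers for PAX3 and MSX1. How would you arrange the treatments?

Most people would put ACBI1 straight into the induction medium, since it acts quickly. That can leave crest and dorsal markers at control levels despite nine days of dosing. Leftover BRG1 may act in the first hours, or chromatin may respond slowly; which applies is unresolved.

Give your main wells 0.5 µM ACBI1 or matched DMSO on day −1, in pluripotency medium. On day 0, check spare wells for BRG1 loss and retained OCT4 and NANOG, then induce, renewing compound daily.

Put both conditions on each plate. On the first, add starts on days 0, 1, 2 and 3, all continuing through day 9. On the second, start on day −1 and wash out on those four days, checking that BRG1 returns within 24 hours. Expect day 2 or 3 washout to resemble continuous treatment, although that expectation rests on one line.

Run flow and qPCR on days 6 and 9. Count crest as the NGFR-positive, SOX2/PAX6 double-negative minority. Since ACBI1 also removes SMARCA2 and PBRM1, confirm with SMARCA4 knockdown begun 72 hours before induction.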